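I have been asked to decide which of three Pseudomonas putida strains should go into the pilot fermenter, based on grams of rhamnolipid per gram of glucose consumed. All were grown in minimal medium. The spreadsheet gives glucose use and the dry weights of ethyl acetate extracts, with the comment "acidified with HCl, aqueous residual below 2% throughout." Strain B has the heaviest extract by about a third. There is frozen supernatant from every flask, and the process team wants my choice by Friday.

Before I divide these weights by glucose use, I need to know whether each extract captured a similar share of the product. The low residuals cannot tell me that. Rhamnolipid can leave the water and stay in an interphase, probably made of proteins and peptides, between the two liquids. Losing half is plausible, which would easily outweigh B's lead. The size of that layer depends on pH, and nobody recorded the pH.

My priority is therefore to repeat the extractions at pH 3.0 and measure what arrives in the solvent. Going much lower or higher risks thickening the layer.

1. I will thaw and mix each supernatant, keeping some back for HPLC.
2. I will bring 25 mL portions to pH 3.0 with HCl, using NaOH if I go too far.
3. Only then will I add 5 mL of ethyl acetate and shake for 30 minutes at about 250 rpm and room temperature.
4. After centrifuging, I will examine each boundary and measure both liquid volumes, since the water takes up some solvent.
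5. I will collect the clear upper phase and retain any interphase. A fresh solvent wash might release product from it, but that is unproven. Extracting the depleted water again would gain almost nothing.
6. From HPLC concentration times volume, I will calculate the masses at the start (S), in the water (A) and in the solvent (O). Removal is (S − A)/S and recovery is O/S. The gap is my indirect estimate of trapping.

I cannot assume that one pH suits all three strains, because the evidence for it is narrow. Triplicates at pH 2, 3, 4 and 5 will show me where each gives its best recovery and cleanest separation.

For Friday, I will rank production by S divided by the glucose consumed in the same culture volume, and list recovery separately. Otherwise I might promote a strain merely because its sample received the right amount of acid.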